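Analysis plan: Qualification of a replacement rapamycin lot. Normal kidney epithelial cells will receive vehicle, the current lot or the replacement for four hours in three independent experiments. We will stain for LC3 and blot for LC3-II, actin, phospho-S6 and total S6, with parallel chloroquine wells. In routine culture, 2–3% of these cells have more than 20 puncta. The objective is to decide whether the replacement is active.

The usual criterion is a rise in LC3 over vehicle, and its flaw is that LC3-II is destroyed by autophagy as well as produced by it. Where basal flux is high, often with a third or more of untreated cells punctate, active drug can accelerate clearance enough to lower the signal. Our cells are only 2–3% punctate, so they have no large standing pool to clear. We will therefore use the usual criterion.

The primary outcome will be the percentage of cells with more than 20 puncta, scored in at least 200 methanol-fixed cells per condition. LC3-II relative to actin will be the supporting outcome. Both will be expressed as treated-to-vehicle ratios, with the current lot defining the acceptable range.

The replacement will pass if both outcomes rise within that range and phospho-S6 relative to total S6 is lost in wells without chloroquine. We will repeat any run in which the current lot fails or chloroquine alone causes no accumulation. A pass will establish activity at this dose, without establishing equal potency.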